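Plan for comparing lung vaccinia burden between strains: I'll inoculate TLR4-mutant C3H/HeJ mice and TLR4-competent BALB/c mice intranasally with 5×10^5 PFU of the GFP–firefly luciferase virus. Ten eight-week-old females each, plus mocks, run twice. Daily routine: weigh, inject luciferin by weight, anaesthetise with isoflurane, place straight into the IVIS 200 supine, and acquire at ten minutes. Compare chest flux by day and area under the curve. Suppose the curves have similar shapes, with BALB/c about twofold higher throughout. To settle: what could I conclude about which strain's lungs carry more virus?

Let's start with what the camera counts, which is photons that escape the chest. That depends on how much luciferase the infected cells contain, how much luciferin and oxygen reach them, and how much light survives the trip through tissue, skin and fur. To read flux as virus, we need the other terms to match between strains.

Here they don't. BALB/c mice are albino, whereas C3H/HeJ mice are agouti, and we are imaging through an intact coat. Melanin absorbs strongly across much of the firefly emission. We need only a twofold difference in transmission to explain the whole result, and pigmented fur can readily cost that much or more. The mocks won't reveal it, because they have no internal light source to attenuate. Luciferin kinetics could also differ at ten minutes, but with dosing by weight and fixed timing, that is probably a smaller effect.

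Now let's imagine that both strains carry exactly the same amount of virus. We would see curves of the same shape, with BALB/c higher by a roughly constant factor every day, which is just the result proposed. The area under the curve inherits that factor, and a second run reproduces it. If the coat costs fourfold, C3H/HeJ would actually have twice the reporter activity while looking half as bright.

So we cannot conclude which strain carries more virus. The offset is most likely dominated by pigmentation, and we can say only that the time courses look similar. To settle it, we should plaque-titre lung homogenates from both strains at an early time and around the peak. Depilating the chest would improve the imaging, although skin pigment means we should still calibrate flux against titre in each strain. If our real question is TLR4, we should use a closely related, coat-matched control such as C3H/HeOuJ, since BALB/c also differs at many other immune loci.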